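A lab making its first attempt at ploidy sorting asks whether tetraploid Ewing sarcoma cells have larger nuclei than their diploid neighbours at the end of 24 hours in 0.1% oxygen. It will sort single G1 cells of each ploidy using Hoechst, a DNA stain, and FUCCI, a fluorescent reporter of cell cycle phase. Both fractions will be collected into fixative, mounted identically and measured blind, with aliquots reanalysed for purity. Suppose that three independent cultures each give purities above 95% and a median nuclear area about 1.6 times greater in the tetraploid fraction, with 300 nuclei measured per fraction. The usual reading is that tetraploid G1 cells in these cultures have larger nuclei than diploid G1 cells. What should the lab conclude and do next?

If doubling the genome doubles nuclear volume, projected area should rise by two to the power of two thirds, or 1.59. The result fits nicely. But a diploid G2 nucleus has the same DNA content and could be similarly large, so the number alone doesn't identify the cells. Nor does the purity check, which reuses the sorting markers.

Could hypoxia make G2 cells pass as G1? I know fluorescent proteins need oxygen to mature, and 24 hours is long enough for much of the reporter to turn over. At 0.1% oxygen, a G2 cell might therefore lack its green signal. However, standard FUCCI identifies G1 by a positive red signal, and that protein is destroyed in S phase. Such a cell would be dark and fall outside the gate. Any newly made red protein would need oxygen too, and during harvest in air the usual green reporter matures at least as fast. I would expect this to cost yield rather than fill the tetraploid gate with G2 cells.

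What about stressed cells that skip mitosis, destroy the green reporter and turn red again? They have entered a G1 state with a doubled genome. That bears on how the tetraploids arose, which the lab isn't claiming to know. Two diploid G1 cells stuck together could also pass the gate, but their nuclei would each be of ordinary size under the microscope, shrinking the difference.

Contamination below 5% can barely move a median, certainly not by 60% in distributions like these. With a plausible 25% spread in area, 300 nuclei fix each median to about 2%, and three independent cultures agree. Collection into fixative prevents growth after sorting, while identical mounting and blind measurement leave little room for handling bias.

None of these alternatives holds up, so I am confident in the usual reading. The lab should report that tetraploid G1 cells in these hypoxic cultures have about 1.6 times the nuclear area of their diploid G1 neighbours, showing the three cultures as the replicates. No further experiment is needed.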